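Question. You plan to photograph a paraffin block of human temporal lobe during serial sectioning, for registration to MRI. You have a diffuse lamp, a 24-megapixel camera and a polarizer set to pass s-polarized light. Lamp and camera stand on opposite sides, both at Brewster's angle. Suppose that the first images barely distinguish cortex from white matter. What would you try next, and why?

Model answer. This arrangement is optimized for rejecting one nuisance, the view into the depth of a translucent object. That does not guarantee that the remaining signal is useful. A strong surface reflection probably carries mainly the texture of the surface, masking subtler differences in the material.

In this block the texture comes from the knife, while the wanted difference lies between gray and white matter. Exact Brewster lighting shows the former strongly and the latter weakly. Refining the alignment would therefore waste effort, and blaming the specimen could mean discarding a usable block.

I would deliberately misalign the lamp. With both tissues exposed, and the camera and polarizer unchanged, I would raise it a few degrees and point it down at the face. There is no established offset, so I would photograph that same face at several positions. Heavy stripes over faint anatomy would mean that I was still too close, and visible buried tissue would mean that I had gone too far.

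I would select the strongest contrast with negligible show-through and leave residual stripes for filtering, since moving far enough to erase them brings depth back into the picture. Finally, I would secure the lamp and identify gray and white matter by anatomy before setting any threshold, because their brightness order can reverse once the light is offset.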